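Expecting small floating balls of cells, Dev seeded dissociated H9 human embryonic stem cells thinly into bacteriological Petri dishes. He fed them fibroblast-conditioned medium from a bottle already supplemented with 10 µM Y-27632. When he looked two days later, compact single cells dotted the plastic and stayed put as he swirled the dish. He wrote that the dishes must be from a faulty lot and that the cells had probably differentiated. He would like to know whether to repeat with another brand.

Changing brands is unlikely to help, because this recipe is expected to give attached single cells on ordinary untreated polystyrene. Y-27632 inhibits ROCK, relaxing the myosin II-dependent junctions that bind the cells together. When continuously present in conditioned medium, it also lets them stick to bare plastic. With mTeSR in those dishes they would fail to attach, while on Matrigel his medium would give colonies.

Nor should Dev infer differentiation, as cells in this state can self-renew. Support for that comes from a single laboratory, so he should test his own culture. He can stain for Oct3/4, Nanog and E-cadherin alongside a colony control, expecting retained nuclear markers and a smaller proportion of Oct3/4-positive cells with E-cadherin lines at shared borders. He should also replate some on Matrigel without inhibitor to see colonies return, and verify differentiation into all three germ layers.

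For floating embryoid bodies, he can keep the dishes, switch to unconditioned medium, omit Y-27632 and raise the input to about ten million cells per 10 cm dish.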